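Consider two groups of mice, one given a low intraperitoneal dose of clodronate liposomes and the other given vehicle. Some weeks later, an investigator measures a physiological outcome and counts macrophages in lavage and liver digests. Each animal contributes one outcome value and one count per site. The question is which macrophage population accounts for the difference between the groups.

Measure liver loss at 24 hours, before refilling obscures it. The reason follows from the bookkeeping:

Later count = original cells − losses + regrowth + recruits.

Liposomes drain into blood, so losses include most Kupffer cells even at 0.0625 mg. Recruitment can cancel that term, making a normal total uninformative about survival.

Recruits initially lack TIM4, which supplies a second measurement. Divide TIM4-positive Kupffer cells by all F4/80-high, CD11b-intermediate liver cells. A ratio below controls despite equal totals indicates replacement, increasingly understated as recruits gain TIM4. Assigning the outcome to cavity cells therefore requires independent evidence, such as rescue by transfer.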